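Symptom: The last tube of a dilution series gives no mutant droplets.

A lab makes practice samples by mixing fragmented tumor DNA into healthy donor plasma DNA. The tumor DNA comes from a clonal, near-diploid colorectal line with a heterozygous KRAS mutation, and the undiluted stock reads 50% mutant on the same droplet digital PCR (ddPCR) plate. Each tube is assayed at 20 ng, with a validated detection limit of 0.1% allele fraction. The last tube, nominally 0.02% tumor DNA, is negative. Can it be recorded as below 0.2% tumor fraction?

Blank results arise at the end of a dilution series because each reaction receives only a limited number of genome copies, about 300 per nanogram. Eventually an aliquot holds one mutant molecule or none.

In patient plasma, a blank would need more thought. The assay reports on one locus, and substantial tumor signal can be present elsewhere in the genome, possibly because the shedding cells lack the mutation or the assay has failed. There you would compare a genome-wide estimate with a measured background before calling the burden low.

Here, all the tumor DNA comes from one clonal stock that reads 50% on the same plate. The mutation therefore represents the tumor DNA faithfully, and the assay can see it. Use the ordinary conversion.

1. Confirm that the well has enough accepted droplets and that the no-template and donor-only controls are clean.
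2. Check that the wild-type count fits the input. Twenty nanograms supplies about 6,000 copies, somewhat fewer of which will be read.
3. Confirm that the stronger dilutions give allele fractions near half their nominal tumor fractions, which checks the pipetting.
4. Calculate the chance of sampling no mutant molecules as exp(−300 × nanograms × allele fraction). For this tube, exp(−300 × 20 × 0.0001) is about 0.55, so expect a blank roughly half the time.
5. Double the detection limit, because each tumor genome contributes one mutant and one normal allele. An allele fraction of 0.1% corresponds to a tumor fraction of 0.2%.
6. Record the tube as "not detected, tumor fraction below about 0.2%."

Nothing needs repairing, and sequencing the tube would add no useful information. If you need to see mutant molecules at this dilution, assay more DNA across several wells, with an equal number of donor-only wells for comparison.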